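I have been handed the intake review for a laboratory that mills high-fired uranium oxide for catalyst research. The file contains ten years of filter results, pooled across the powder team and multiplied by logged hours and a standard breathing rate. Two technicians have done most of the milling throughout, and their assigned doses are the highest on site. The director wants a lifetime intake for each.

Pooled filters could understate what these two inhaled, so I need an independent check. If the predicted signal clears detection limits and dietary background, I will obtain repeated 24-hour urine measurements and subtract the level in unexposed controls. Dividing by ICRP-predicted excretion for 1 Bq/day over their service gives daily intake to compare with that decade's air estimates. I must use uranium's own model, with this oxide's solubility and particle size, because thorium figures will not transfer. Persistent disagreement means examining the sampler, pooling and breathing rate, then reassessing both intakes.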